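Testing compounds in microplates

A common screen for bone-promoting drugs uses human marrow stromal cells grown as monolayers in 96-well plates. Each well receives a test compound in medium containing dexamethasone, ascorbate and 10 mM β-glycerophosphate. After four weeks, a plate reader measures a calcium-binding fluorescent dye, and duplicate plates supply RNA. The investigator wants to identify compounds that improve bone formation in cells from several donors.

A fair screen needs equal phosphate exposure across wells. β-Glycerophosphate cannot ensure this, because its cleavage depends largely on alkaline phosphatase, which differs among donors and changes as cultures mature. Every feed then resets the free phosphate. A compound that raises the enzyme also raises the dose, and that dose itself alters osteoblast transcripts.

Use sodium phosphate instead. Blend 0.3 M solutions of the dibasic and monobasic salts to pH 7.4, sterilize by filtration, and add one volume per hundred of low-glucose DMEM with 10% serum and the other inducers. The resulting 3 mM supplement brings the total near 4 mM. Avoid 10 mM, which suppresses collagen synthesis and favours poor mineral.

Bright wells still require chemical confirmation, as dyes and infrared spectroscopy can overlook nonspecific precipitate. Rinse without phosphate buffers, extract in 1 M HCl (48 hours, 37 °C), and assay the cleared extract with o-cresolphthalein complexone and malachite green. Report calcium, phosphate and their molar ratio, questioning hits well below 1.63.

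Experience varies among laboratories, so pilot this in your plates while monitoring medium phosphate.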